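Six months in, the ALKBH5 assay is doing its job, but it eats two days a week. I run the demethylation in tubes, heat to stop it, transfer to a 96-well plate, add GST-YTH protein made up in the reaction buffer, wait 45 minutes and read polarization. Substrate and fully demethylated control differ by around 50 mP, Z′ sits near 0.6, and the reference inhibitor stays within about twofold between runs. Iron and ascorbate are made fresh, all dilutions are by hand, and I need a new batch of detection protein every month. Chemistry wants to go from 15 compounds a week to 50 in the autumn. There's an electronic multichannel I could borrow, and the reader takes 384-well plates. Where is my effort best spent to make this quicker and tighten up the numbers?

Put your effort into running the whole assay in one 384-well plate, with a chemical stop included in the detection mix. A Z′ of 0.6 and twofold reproducibility are already respectable, and removing the tubes, heating and transfer should improve both speed and scatter.

I would make the changes in this order:

1. Test the stop in your current format. Try 1 mM final EDTA with the GST-YTH, in buffer without iron, ascorbate or 2-oxoglutarate, which also spares the protein oxidative damage. Compare it with heating on a partly converted reaction, and check for drift over two hours. If it drifts, try N-oxalylglycine or a saturating dose of your reference inhibitor. If the demethylated control reads high, unheated ALKBH5 may be binding the RNA, so try less enzyme or more salt.

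2. Borrow the multichannel and move to black, low-volume, nonbinding plates. Start with 10 µL of reaction plus 10 µL of stop mix, keeping your present final concentrations. Start and stop in the same order, seal during incubations and spin before reading.

3. Make dilutions in a plate, keeping DMSO constant. Fifty compounds at ten threefold steps in duplicate fit on four plates, with 16 of each control and a reference curve on every plate. If many are inactive, triage at two concentrations first.

4. Make one large GST-YTH batch and flash-freeze single-use aliquots in 10% glycerol for storage at −80 °C, checking a thawed sample first. Keep making iron and ascorbate fresh, and add them just before starting each plate.

5. Titrate that batch to several micromolar against both substrate and demethylated control at 150, 250 and 400 mM final NaCl. If your buffer is low in salt, GST-YTH may also bind the product, narrowing your window. Extra salt does not help every setup, so check that it widens the gap with most of the substrate still bound, then supply it in the stop mix. Keep conversion as low as your Z′ allows. Read one plate at 10, 20 and 45 minutes, since the wait may be unnecessarily long.

Before autumn, run ten known compounds on two separate days, looking for Z′ above 0.5 and IC50s within twofold of their old values. If small volumes prove noisy, use 20 plus 20 µL in standard 384-well plates.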